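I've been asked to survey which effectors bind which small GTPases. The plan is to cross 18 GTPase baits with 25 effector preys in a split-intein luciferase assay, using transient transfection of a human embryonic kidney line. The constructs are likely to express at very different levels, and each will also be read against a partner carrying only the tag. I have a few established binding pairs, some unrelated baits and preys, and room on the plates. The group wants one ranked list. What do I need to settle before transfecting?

My main need is a measure of how bright a pair would be if it didn't bind. It is tempting to use the product of the bait and prey tag-only readings, B × P, and divide the signal S by it. But in transiently transfected HEK 293T cells, ten times the product brings only about five times the background. Division pushes high-product pairs too far down and hardly improves on raw light. I should expect that in my cells and measure the slope.

First, I'll recombine my constructs into several dozen implausible pairs, with around 80 a reasonable target. They must cover the candidates' whole range of B × P. I'll run them in triplicate in the same experiment as the candidates, established binders and every tag-only control.

Second, and most important, I'll fit log S = α + β·log(B × P) to those negatives alone, using base-ten logs and estimating both coefficients.

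Third, I'll give every pair the score log S − α − β·log(B × P) and sort downward. A pair at zero matches background, and a pair at one is ten times brighter. The negatives' 95th percentile is a serviceable cutoff for about 95% specificity. If I raise it to shut out every negative, I should expect to lose about half the real binders.

Fourth, I'll refit with some negatives withheld and plot their scores against log(B × P), looking for a flat band. I'll also see where the established binders land and mark candidates beyond the negatives' range.

What would change my mind? A β close to one would persuade me that division is enough here. A bent or feeble fit would make me hold the ranking while I checked readout linearity and measured expression directly. Unless I see one of those, I'll rank by height above the line, so the negatives go on the plate map today.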